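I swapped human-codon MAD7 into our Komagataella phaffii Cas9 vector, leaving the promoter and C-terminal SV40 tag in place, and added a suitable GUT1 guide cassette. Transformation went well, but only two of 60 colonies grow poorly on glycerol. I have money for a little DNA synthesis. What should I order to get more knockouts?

A yeast-optimized gene is the tempting purchase, but it often abolishes editing and reduces colony numbers. Order the nuclear localization signal from K. phaffii Set7 instead, and put one copy in place of SV40. With human-codon MAD7, this can raise disruption tenfold or more. Signal and coding sequence interact, so pair both signals with a second human-codon gene if funds allow. The evidence comes from one locus, so compare your constructs with the same guide, score 40–70 random colonies each on glycerol, and check the winner at other genes.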